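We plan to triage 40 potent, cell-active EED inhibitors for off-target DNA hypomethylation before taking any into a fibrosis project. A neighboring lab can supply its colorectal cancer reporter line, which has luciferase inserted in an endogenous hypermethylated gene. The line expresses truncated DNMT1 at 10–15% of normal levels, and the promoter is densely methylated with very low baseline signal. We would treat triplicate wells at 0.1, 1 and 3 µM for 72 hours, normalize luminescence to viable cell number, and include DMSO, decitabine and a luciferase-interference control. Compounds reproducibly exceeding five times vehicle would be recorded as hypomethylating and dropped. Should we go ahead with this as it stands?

Light from this line tells me that the reporter locus is being transcribed. Loss of DNA methylation is one route to that, so I need to consider whether these compounds have another. Luciferase stabilization is covered by the interference control, and differences in growth are largely handled by normalization. A very low baseline makes fold changes unstable, but triplicates and the demand for reproducibility should remove chance hits. It still means that fivefold could represent very little transcription.

The harder problem is what the compounds are meant to do. Inhibiting EED disables PRC2 and lowers H3K27me3, which can release silenced genes without changing DNA methylation. At a densely methylated promoter I would ordinarily expect little response to that alone, because methylation keeps the gene off. But this line has only 10–15% of normal DNMT1, in truncated form, and where methylation maintenance is weakened, Polycomb can carry more of the repression. Seventy-two hours allows several divisions to dilute H3K27me3, and all 40 compounds are potent in cells.

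I don't know whether this particular locus depends on PRC2, but nothing in the plan excludes it. Decitabine shows that demethylation can activate the reporter without showing that only demethylation can. An on-target response would be reproducible, dose-dependent and clean in the interference control, and it might be strongest for the best inhibitors. Methylation itself would have to be measured to tell the two apart.

I would not go ahead with the drop rule as written, because there is a real risk of discarding good compounds for their intended activity. I would use luminescence only to flag candidates, then drop a compound as hypomethylating only if quantitative bisulfite analysis of the reporter promoter and a repeat such as LINE-1 shows methylation loss, with DMSO and decitabine as references.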